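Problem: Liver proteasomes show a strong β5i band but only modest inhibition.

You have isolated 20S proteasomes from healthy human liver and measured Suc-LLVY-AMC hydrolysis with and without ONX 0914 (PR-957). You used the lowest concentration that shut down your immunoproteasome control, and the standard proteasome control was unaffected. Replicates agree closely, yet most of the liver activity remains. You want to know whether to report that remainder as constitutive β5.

Likely cause: The dose may be too low for the single intermediate proteasome, β1–β2–β5i, which needs more inhibitor than immunoproteasome or the double intermediate, β1i–β2–β5i. Together, intermediates make up roughly a third to a half of liver proteasomes. If the single intermediate supplied 40% of activity and were half blocked, you would misassign 20 percentage points to β5 in every replicate. Raising the dose blindly risks inhibiting β5 itself.

Remedy:

1. Gather all four subtypes, giving priority to the single intermediate. Purify it from standard-proteasome cells that strongly overexpress β5i, and verify complete β5 replacement by immunoblot or mass spectrometry.
2. Run references and liver samples from about 10 nM to 10 µM, keeping enzyme concentration and pre-incubation identical. Compute I = 1 − treated rate/vehicle rate.
3. Select the dose that fully inhibits the single intermediate and spares standard proteasome. Try 1 µM for 30 minutes at 37°C, but follow your curves. If no dose does both, use the widest gap between those two curves.
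4. Assuming additive activities, calculate f = (I_sample − I_standard)/(I_reference − I_standard) twice. Immunoproteasome gives the low end of the β5i share, and the single intermediate gives the high end. These are shares of activity rather than of particles.
5. If you cannot get the single intermediate, take the highest dose that spares standard proteasome and report a lower bound. Suspect intermediates if liver activity keeps dropping after immunoproteasome is blocked but before standard proteasome responds.
6. Immunodeplete β5i and see whether the resistant activity falls. Until you have, say that it may come from both standard proteasomes and incompletely inhibited single intermediates.

Limits: Evidence for the sensitivity difference is thin and comes from engineered human cells, so confirm the shift in your own titration. Protein substrates need separate validation because other subunits may contribute. You can skip these precautions if single intermediates are known to be absent.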